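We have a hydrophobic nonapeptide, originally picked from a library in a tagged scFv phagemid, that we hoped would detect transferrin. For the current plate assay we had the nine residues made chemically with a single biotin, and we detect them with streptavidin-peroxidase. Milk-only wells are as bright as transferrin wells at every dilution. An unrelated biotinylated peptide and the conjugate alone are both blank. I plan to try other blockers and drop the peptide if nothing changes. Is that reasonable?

Go ahead with the blocker comparison, and drop the peptide if no selectivity appears. Recloning onto three alanines is worthwhile when background comes from phage carrying a hydrophobic peptide on a long tagged linker, because that combination can be sticky. Your assay uses synthetic peptide, so the vector's linker cannot be responsible. Titrate it with and without transferrin under milk, albumin and a protein-free blocker, include bare plastic, and retain both controls. Background confined to milk suggests changing blocker, whereas binding everywhere means this reagent is too sticky to use.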